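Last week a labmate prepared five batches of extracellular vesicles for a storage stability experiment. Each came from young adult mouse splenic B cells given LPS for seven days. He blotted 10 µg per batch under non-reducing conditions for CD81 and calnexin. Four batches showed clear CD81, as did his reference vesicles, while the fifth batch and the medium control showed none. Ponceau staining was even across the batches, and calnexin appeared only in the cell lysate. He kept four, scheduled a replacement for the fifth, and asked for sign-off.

His decision is sound and can be signed off. Before accepting a rejection based on CD81, it is worth looking at what the cells were given. Had they been cultured in IL-4 alone, a blank lane would say little, because those vesicles often lack detectable CD81 and CD63 and should be judged by CD9. These cells were stimulated with LPS, so a strong CD81 band is the proper expectation for every batch.

The controls deal with the other usual explanations. The reference vesicles show that the antibody and sample buffer worked, and the Ponceau stain argues against a loading or transfer error. The blank medium lane shows that the positive bands did not come from serum. Calnexin in the lysate makes its absence from the vesicle lanes meaningful.

He should proceed with the four passing batches and record the fifth as having failed the marker check. The replacement should be tested with the same CD81 and calnexin blot, at the same load and with the same controls. No change of marker is needed.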